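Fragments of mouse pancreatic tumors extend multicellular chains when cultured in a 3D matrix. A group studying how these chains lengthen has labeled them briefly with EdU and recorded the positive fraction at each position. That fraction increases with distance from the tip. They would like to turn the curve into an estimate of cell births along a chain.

Suppose first that cells never change rank and phase durations T are uniform. If cells at distance x from the tip enter the cycle at rate r(x), then approximately S(x) = r(x)T_S and G2(x) = r(x)T_G2. Dividing gives

G2/S = T_G2/T_S.

Position has canceled. Likewise, M/Ki-67 is constant, however many cells are quiescent.

Now let G2 cells move tipward at speed u. They divide about uT_G2 ahead of where they finished replication. A few micrometers per hour over several hours amounts to roughly one cell length. Depending on the steepness of the S gradient, that can give leaders the most divisions despite the least EdU. Two-color FUCCI reports the sum S + G2, in which the opposing slopes can cancel.

It follows that each phase needs its own count at every rank. Use EdU for S, phospho-histone H3 for M, cytoplasmic cyclin B1 without phospho-histone H3 for G2, and Ki-67 for cycling cells. Tipward increases in G2/S and M/Ki-67 suggest drift, and raw M fractions predict births per cell.

A cell that has spent time a in G2 has moved about ua, so displacement should grow with age. Apply EdU for 15 to 120 minutes and fix immediately. Labeled G2 cells are younger than the pulse and should lie nearest the S profile, although late S cells may contaminate them. Unlabeled ones should lie ahead.

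Because M also depends on mitotic duration, count live divisions per cell-hour by position. Random motion cancels on averaging, so align about a hundred tracks backward from division and average signed, tip-relative velocity. Drift should emerge in G2 alone.

Including that randomness gives, for each phase fraction,

∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit.

Measure diffusivity D and velocity V from tracks, adding −u for G2. Derive transition rates from durations, create two cells per mitosis, fit r(x) to S, and compare predicted with observed mitoses.

Experimental support is mixed across labs, so let these checks decide whether drift applies to your chains.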